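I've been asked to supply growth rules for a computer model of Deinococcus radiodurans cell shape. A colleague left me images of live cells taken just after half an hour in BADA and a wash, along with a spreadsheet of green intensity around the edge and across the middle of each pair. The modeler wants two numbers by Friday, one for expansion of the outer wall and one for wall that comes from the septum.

What catches my eye is the pairing of BADA with live cells of this species. That pulse leaves septa essentially unstained even while they grow. If I converted these intensities into rates, I would wrongly give the model an almost inert septum.

I need new images with Nile Red to show the partitions. I'll photograph one aliquot after washing and another after a measured doubling, keeping the culture in the incubator between them. The evidence for dark septa is slim, so I'll confirm them channel by channel, and check that labeling doesn't slow doubling.

Then the missing stain becomes useful, because old septum should remain recognizable once it faces outward. Choosing freshly separated, symmetric pairs, I'll measure one cell's green wall and red-only septum at the start. Later I'll total each color around the outside of a daughter pair, leaving out the new cross-wall.

For each region, mean final length divided by mean initial length gives a linear expansion factor per generation. I'll send those two numbers, noting that they assume BADA stays where it was incorporated.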